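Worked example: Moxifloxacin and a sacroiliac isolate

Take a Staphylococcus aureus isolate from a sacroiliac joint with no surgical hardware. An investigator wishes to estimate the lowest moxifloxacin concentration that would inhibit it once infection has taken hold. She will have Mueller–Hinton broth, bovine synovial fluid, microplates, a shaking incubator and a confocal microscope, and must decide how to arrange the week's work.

Most people would inoculate broth already containing the drug. That misses the microscopic aggregates and visible clumps found in infected joints. S. aureus produces them in succession in shaken bovine synovial fluid, where inhibition can require roughly 4–30 times more antibiotic, and typically more still after delayed dosing.

Instead, shake 50 µl fluid cultures at about 10^5 colony-forming units/ml, 37°C and 200 rpm. Inspect hourly, and image with SYTO 9 at 2, 6 and 9 hours and overnight to learn when each size appears. Dose fresh cultures at those ages with 50 µl of double-strength drug in fluid. Match loads by counting dispersed parallel wells, include broth and fluid controls dosed at inoculation, and centrifuge and read after 24 hours.

A student might ask, "Is this bound to work with her isolate?"

No. Aggregation and drug responses differ between laboratories, so she must check her own isolate, drug and fluid lot. If no aggregates form, she should simply compare fluid with broth. If they grow, she should test both sizes and report them separately wherever they differ.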